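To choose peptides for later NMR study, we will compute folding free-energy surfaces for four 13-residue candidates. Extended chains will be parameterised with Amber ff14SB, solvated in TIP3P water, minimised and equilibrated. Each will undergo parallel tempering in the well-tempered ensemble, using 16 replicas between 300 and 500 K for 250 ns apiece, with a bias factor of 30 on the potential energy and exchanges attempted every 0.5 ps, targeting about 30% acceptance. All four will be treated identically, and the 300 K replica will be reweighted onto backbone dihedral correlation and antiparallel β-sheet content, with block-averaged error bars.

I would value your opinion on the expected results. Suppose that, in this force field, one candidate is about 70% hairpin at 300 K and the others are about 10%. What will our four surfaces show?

One surface should have its dominant basin at high antiparallel β-sheet content, favoured over the remaining states by roughly 2 kJ/mol. The other three should show broad, low-β basins, with the hairpin disfavoured by roughly 5–6 kJ/mol.

Poor sampling could undo this if the chains retained a memory of their extended starts. However, these are only 13-residue peptides, and each receives 4 µs in total, with frequent exchanges up to 500 K, where backbone barriers are crossed quickly. Residual errors might shift populations by roughly ten percentage points, which the block averages will help gauge, but are very unlikely to erase a 60-point gap. The expected contrast holds, and the hairpin former should clearly stand out for NMR.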